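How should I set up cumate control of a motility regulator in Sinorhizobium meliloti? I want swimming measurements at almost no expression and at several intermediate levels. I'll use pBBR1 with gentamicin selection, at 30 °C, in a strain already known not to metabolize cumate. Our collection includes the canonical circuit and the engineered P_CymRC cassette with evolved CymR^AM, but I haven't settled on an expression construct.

Best answer: Disappearing inducer is the usual concern in soil bacteria, but your strain doesn't consume it.

Think instead about the history of your parts. One was improved by evolution, and you need it to perform at the very bottom of its range. Changes that make a repressor easier to release can also weaken its hold when no inducer is present, even if they lie outside the DNA-binding domain.

CymR^AM has two such changes, S110G and A171V. On pBBR1 in E. coli and Burkholderia, they raise basal expression and narrow the titration range. I would suspect the same in Sinorhizobium, although repressor abundance and copy number could change the ranking. If it carries over, your lowest condition could already contain enough regulator to affect swimming, and your intermediate doses could bunch near the maximum. You might conclude that the regulator's level hardly matters.

My first candidate would keep P_CymRC and the codon-optimized repressor gene, with both Ser110 and Ala171 restored. That version is tighter than either parent in those other hosts. Put it and both parents on the same backbone, driving GFP in your strain. Include a solvent-only control, start at a few micromolar cumate, and go beyond 200 µM if output is still rising. Judge baseline, maximum and graded range separately. If the ranking holds, the revertant should have the lowest baseline. Confirm that by blotting for your regulator in uninduced cells before choosing doses for the swimming assay.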